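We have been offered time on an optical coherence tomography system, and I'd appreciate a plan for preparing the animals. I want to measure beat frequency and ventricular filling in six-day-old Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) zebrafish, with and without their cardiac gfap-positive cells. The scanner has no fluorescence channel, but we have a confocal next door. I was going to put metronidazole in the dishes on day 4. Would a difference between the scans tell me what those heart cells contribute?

With dish dosing, it would leave the source of the difference open. Your line makes nitroreductase in the central nervous system as well as the heart, and the enzyme converts metronidazole into a cell-killing product. The scanner cannot tell which loss altered the beat.

Use the caudal vein instead. In these larvae, injected metronidazole ablates the cardiac cells and raises heart rate, closely matching laser ablation. The heart's reporter fades with no detectable drop in the retina. Only limited fluorescence measurements, perhaps from preselected larvae, stand behind that retinal result, which makes your confocal session essential.

1. Make a 10 mM metronidazole solution to start with, and keep it out of the light.
2. Inject it into the caudal vein on day 4. Any time from day 3 to day 5 is suitable. Inject control siblings with DMSO vehicle.
3. Before scanning, measure heart and retinal mCherry in every larva at fixed confocal settings. Accept a treated fish only if its cardiac signal is below that of controls and its retinal signal is unchanged. House the fish individually so that each scan stays linked to its images.
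4. Scan accepted larvae and controls on day 6, using the same temperature and mounting.
5. Prepare a separate cohort by laser-ablating the cardiac gfap-positive cells on day 5. Aim at gfap-negative heart sites in its controls, and scan both groups on day 6.

The laser cohort is what secures your interpretation. A normal retina does not establish a normal brain or spinal cord, but a phenotype reproduced by the laser requires neither central ablation nor metronidazole toxicity.

Reserve scanner time for all four groups. Expect a faster beat in both ablated groups, and assign to the cardiac cells those filling changes that appear in both relative to their own controls.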